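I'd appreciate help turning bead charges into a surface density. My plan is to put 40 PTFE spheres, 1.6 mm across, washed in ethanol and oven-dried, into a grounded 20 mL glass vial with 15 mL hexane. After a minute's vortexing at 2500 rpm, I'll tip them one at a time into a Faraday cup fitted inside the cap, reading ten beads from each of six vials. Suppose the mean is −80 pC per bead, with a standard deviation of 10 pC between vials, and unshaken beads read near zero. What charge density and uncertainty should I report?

A Faraday cup registers the net charge of whatever enters it, so each step in the reading represents one bead plus any hexane arriving with it. Hexane is insulating enough to hold charge after shaking, but very little travels with a bead. Forty beads at −80 pC carry −3.2 nC altogether. Even if the entire opposite charge stayed in the 15 mL of liquid, it would amount to about 0.2 pC per microlitre. A film of roughly one or two microlitres would then shift a reading by about half a percent at most, far below your scatter. You can assign the step at each bead's arrival to the bead.

The area of a sphere is πd², which for a diameter of 1.6 mm is 8.04 mm², or 8.04 × 10⁻⁶ m². Dividing −80 pC by that gives −9.9 µC/m², equivalent to −0.99 nC/cm². Your unshaken beads show that no baseline subtraction is needed.

Beads shaken together share a history, so your independent replicates are the six vial means. Their standard deviation of 10 pC becomes 1.2 µC/m², and dividing by √6 gives a standard error of 0.5 µC/m². With five degrees of freedom, t is 2.57, making the 95% confidence interval ±1.3 µC/m².

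Report a mean net charge density of −9.9 ± 1.2 µC/m² (mean ± SD, six vials, ten beads per vial), based on the nominal geometric surface area.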